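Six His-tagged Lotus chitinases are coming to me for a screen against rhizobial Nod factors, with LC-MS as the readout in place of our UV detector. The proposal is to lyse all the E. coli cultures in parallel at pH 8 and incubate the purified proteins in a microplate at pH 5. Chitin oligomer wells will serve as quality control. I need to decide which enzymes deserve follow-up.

A chitinase can pass that quality control, show no Nod factor products, and still cleave Nod factors when prepared and assayed differently. This can happen with Medicago MtCHIT5b, so I should allow for it in the Lotus panel, even with a different detector.

The plate layout matters most. Each enzyme needs four conditions, namely two purifications from a single pellet, each tested in pH 5 acetate and in 25 mM potassium phosphate at pH 7.0. Empty-vector and oligomer wells belong in all four.

One portion of cells will follow the proposal, and the other will follow the MtCHIT5b recipe. That means sonicating on ice with 8 mL of lysis buffer per 400 mL of culture: 50 mM sodium phosphate, 300 mM NaCl, 10 mM imidazole and 1 mg/mL lysozyme, pH 7.5. I capture the protein on 0.2 mL of nickel resin, rinse with 16 mL of 20 mM imidazole buffer, and release it with 0.3 mL of 600 mM imidazole buffer set to pH 7.5. Before moving to the next sample, I add 0.3 mL of glycerol and 141 µL of 500 mM sodium acetate, pH 4.0, for a final pH of 7.0. I will plate it fresh, and verify activity before using anything stored or dialysed.

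Sealed wells will hold 100 µL with 60 µM Nod factor, 10 µg/mL BSA, 0.5% DMSO and a uniform 0.25 µg/mL enzyme, at 37 °C for 12 hours. Afterwards I can extract with n-butanol, dry, redissolve in 1.2 µL DMSO and resolve on C18 with 35% acetonitrile and 40 mM ammonium acetate, checking the masses for products such as lipodisaccharides.

I will carry forward any enzyme that cleaves, using the proposed method wherever it performs as well. None gets dropped until I have also raised its concentration, offered other Nod factors and seen a reference hydrolase such as MtNFH1 work in my plate.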